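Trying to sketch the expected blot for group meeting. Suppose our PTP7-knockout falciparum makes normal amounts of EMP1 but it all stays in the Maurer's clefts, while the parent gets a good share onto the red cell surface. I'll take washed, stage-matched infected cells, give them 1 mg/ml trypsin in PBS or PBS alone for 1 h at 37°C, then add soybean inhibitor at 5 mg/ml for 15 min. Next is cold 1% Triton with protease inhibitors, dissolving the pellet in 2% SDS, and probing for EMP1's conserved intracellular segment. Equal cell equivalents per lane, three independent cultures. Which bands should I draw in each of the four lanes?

Trypsin removes the extracellular part of surface EMP1, leaving the transmembrane segment and the tail your antibody recognises. Cleft EMP1 would be cut only if the red cells leaked. Could they? Intact cells normally tolerate this digestion in isotonic PBS, and you add inhibitor before detergent, so leakage should be too slight to change the pattern.

For the parent in PBS, draw a full-length band at roughly 250–350 kDa, depending on the variant. For the parent with trypsin, draw a weaker full-length band, representing the internal pool, plus one or more fragments at roughly 70–90 kDa. For both knockout lanes, draw equally strong full-length bands with no trypsin-dependent fragment.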